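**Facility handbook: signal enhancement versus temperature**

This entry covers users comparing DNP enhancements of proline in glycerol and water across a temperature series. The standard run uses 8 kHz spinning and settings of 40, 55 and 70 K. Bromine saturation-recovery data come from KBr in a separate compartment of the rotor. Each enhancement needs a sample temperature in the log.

Use KBr T1 directly for this series.

1. Fit recoveries taken after equilibration, because drifting temperatures distort them.
2. Solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ (seconds, kelvin), since sample and gas temperatures can differ.
3. Log those values without adding another thermometer. In this cold range, T1 changes by several percent per kelvin, so small errors matter little.
4. Reserve bromine-shift and methanol comparisons for near-ambient runs, where T1 flattens and may exaggerate spans. That behavior varies between laboratories, so test for it if you move there.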